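Cells that are short of one supply can look simply incapable. That's what I take from reading about lipid labelling in fibroblasts. Withholding glucose should make a galactose tracer stand out, yet reportedly weakens labelling, probably because synthesis itself depends on glucose. A faint signal can originate in the surrounding liquid.

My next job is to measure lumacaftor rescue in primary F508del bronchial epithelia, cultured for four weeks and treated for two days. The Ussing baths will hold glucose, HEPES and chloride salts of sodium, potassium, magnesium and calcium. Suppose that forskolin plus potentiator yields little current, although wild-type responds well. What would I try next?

My liquid is minimal too, so it might restrain the very activity I'm measuring. Where the fibroblasts lack glucose, my epithelia lack phosphate, and I could wrongly decide that correction had failed.

Omitting phosphate lowers lumacaftor-rescued airway current about 2.5-fold while sparing wild-type, so good controls prove nothing about it. I'd first add pH-matched phosphate apically to about 3.6 mM, retaining the sodium it requires, wait ten minutes, and confirm any rise with CFTRinh-172. That timing applies to cells treated with elexacaftor/tezacaftor/ivacaftor and may differ for lumacaftor. I'd then repeat corrected, vehicle and wild-type recordings with phosphate in both baths from the start, keeping potassium, chloride and pH unchanged.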